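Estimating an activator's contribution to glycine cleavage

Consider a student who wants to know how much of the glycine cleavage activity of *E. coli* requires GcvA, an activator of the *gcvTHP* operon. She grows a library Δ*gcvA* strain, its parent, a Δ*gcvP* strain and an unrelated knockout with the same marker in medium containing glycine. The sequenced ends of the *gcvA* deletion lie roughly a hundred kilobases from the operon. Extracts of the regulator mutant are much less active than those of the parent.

The reduction can be read as an effect of losing GcvA. Such a reading fails when a regulator's deletion also takes away the promoter or first codons of a neighboring target, because the strain is then effectively a double mutant. Here the deletion ends about a hundred kilobases away, so the library strain is suitable as supplied.

The student expresses each initial rate per milligram of protein and checks that the unrelated knockout resembles the parent, which controls for the marker. She then calculates:

Dependent fraction = (parent − Δ*gcvA*) / (parent − Δ*gcvP*).

The numerator is the activity lost with the activator, and the denominator is all the activity attributable to the cleavage system. A value near one indicates almost complete dependence in this medium, while a value near zero indicates little. Independent cultures provide the uncertainty.

The formula assumes that other enzymes contribute equally in each strain. Where that is doubtful, a Δ*gcvA* Δ*gcvP* strain gives the regulator mutant's own background. Rescue by a plasmid carrying only *gcvA* provides the usual confirmation.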